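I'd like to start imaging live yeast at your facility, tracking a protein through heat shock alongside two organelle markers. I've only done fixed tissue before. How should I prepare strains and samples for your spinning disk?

Tag your protein at its native locus with mNeonGreen or monomeric GFP, and use mScarlet-I and mTagBFP2 for the organelle markers. Put blue on the more abundant marker and image it sparingly, because 405 nm light stresses cells. Keep it to an internal organelle, since mTagBFP2 fusions can show spurious plasma membrane signal on some days, and recheck any blue rim with a GFP version before attributing it to heat shock. Confirm the laser lines and heating options with facility staff before building strains.

- Use an ADE2 background if possible, or add extra adenine, since ade2 mutants accumulate fluorescent pigment. Check that tagged strains grow normally, including at 37°C.
- Grow cells at 25°C in low-fluorescence synthetic complete medium to an OD600 of 0.3 to 0.6. Avoid YPD, which fluoresces.
- Coat a #1.5 glass-bottom dish with 1 mg/mL concanavalin A for 10 minutes and rinse. Settle cells for 10 minutes, wash gently and add medium.
- Start with a 100x oil objective, low power, 100 to 200 ms exposures and 0.5 µm steps through the cell, every one to two minutes.
- Record a baseline, then shift to 37°C for a mild shock or 42°C for a strong one.

Exchanging prewarmed medium is much faster than heating the stage, while a temperature-controlled flow chamber is better for repeated shifts. The oil objective draws heat away, so use an objective heater and hardware autofocus, and measure the temperature in a trial dish.

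Bring untagged and single-color strains to your first session, and record an unheated movie to check that imaging alone doesn't move your protein.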